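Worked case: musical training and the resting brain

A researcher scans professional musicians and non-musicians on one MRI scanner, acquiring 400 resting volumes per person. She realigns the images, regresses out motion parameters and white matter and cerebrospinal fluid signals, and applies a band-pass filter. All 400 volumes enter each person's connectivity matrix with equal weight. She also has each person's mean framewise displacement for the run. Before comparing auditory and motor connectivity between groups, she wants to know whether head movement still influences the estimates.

The standard QC-FC check against mean displacement is appropriate here. That check can mislead after scrubbing, when the mean covers only surviving frames and conceals how much data each person lost. In that setting, the number of scrubbed frames and the proportion retained need testing too.

This researcher, however, uses all 400 volumes from everyone. Her mean includes the largest movements, and retention is 100% throughout, so there is no variation in data loss to test.

She should correlate mean displacement with each connection across participants, then repeatedly permute the displacement values to obtain a null distribution of those correlations. Next she should calculate the area shared by the observed and null densities. An overlap above the conventional 95% indicates little widespread linear association with mean motion, although it does not vouch for every connection.

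If the overlap is lower, she should revisit denoising, inspect individual scans and repeat the check. Once it passes, she can record the result and proceed to compare musicians with non-musicians.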